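# Measure soil hardening before blaming water shortage in pot screens

Moderate drying of potted loamy sand, to about −100 to −200 kPa, can roughly triple its penetration resistance, even when loosely packed. Comparable resistance shortens wheat leaves and reduces tillering despite ample water and nitrate, in some cultivars more than others. Calling the most stunted cultivar the most sensitive to water shortage therefore risks selecting for the wrong trait.

Hardening may explain much of the stunting, but its share isn't established. Water deficit itself could be responsible, with some cultivars simply drying their pots sooner. Dry pots also receive less nitrate if watered with nutrient solution.

1. **Check for hardening.** Let plants dry spare pots, packed as in your screen, to the target water content. Compare them with matching wet pots, pushing a 2 mm, 30° cone penetrometer into the root zone (50 mm in 8 cm tall pots). If resistance stays low and similar, hardening is an unlikely confounder. If it clearly rises, continue below: 0.75 MPa already stunts wheat, and smaller rises might. This shows whether the soil hardens, but not what limits growth.

2. **Report sensitivity to soil drying.** Give the resistance alongside the matric potential, without naming a cause. This description holds whichever stress dominates.

3. **If you need sensitivity to hard soil, test it separately.** Grow the same cultivars in sand columns standing in nutrient solution, with the water table 30 cm down. From transplanting, place 17 kg on a 14 cm surface disc, using foam dummies for controls, to give roughly 0.75 versus 0.2 MPa. Compare stressed-to-control ratios with those from your pots, trait by trait. This is workable, but isn't shown to improve selection and cannot reveal how much stunting in dry pots comes from hardening.

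4. **If you need the cause, separate the stresses.** The first thing to try is varying soil strength and matric potential independently.

This applies to young plants of a few wheat cultivars under controlled conditions, in small, densely rooted pots of one soil; wider reach isn't established. Soils rich in clay or organic matter may harden less. The same cultivar's leaves appear most stunted under loading and drying, but leaf nitrogen shifts in opposite directions. Cultivar differences in tillering and biomass sensitivity under loading don't carry over to drying.

Skip hardening controls if you only want overall responses to drying in your soil, if resistance stays low and similar, or if you use loose vermiculite or aerated polyethylene glycol solution. Otherwise, separate the stresses. In any medium, match nutrient supply across treatments and drying rates across cultivars before ranking sensitivity to water shortage.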